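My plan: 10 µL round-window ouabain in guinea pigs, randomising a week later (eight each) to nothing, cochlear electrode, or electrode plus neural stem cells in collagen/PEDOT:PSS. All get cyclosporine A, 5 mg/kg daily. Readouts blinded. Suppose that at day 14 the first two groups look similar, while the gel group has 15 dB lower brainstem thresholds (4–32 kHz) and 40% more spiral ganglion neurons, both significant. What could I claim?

I start with what separates the groups besides the intended treatment. Ouabain lesions vary, but randomising afterwards guards against a systematic imbalance, and any independent effect of cyclosporine is shared by all three arms.

Surgical damage is not shared equally, since an electrode can cause trauma and fibrosis, and gel adds material to the cochlea. However, the electrode-only arm controls for insertion, and its similarity to the untreated arm argues against a large net effect. Extra injury from the gel should raise thresholds and kill neurons, the opposite of what I see. To manufacture the benefit, scarring would have to inflate counts by 40% within the bony Rosenthal's canal while also improving sensitivity by 15 dB, which I find implausible.

I also wonder whether conductive PEDOT:PSS could lower thresholds simply by improving current delivery. That would matter for electrically evoked responses, but thresholds at 4–32 kHz imply acoustic stimulation, and better conduction wouldn't itself add neurons to a section.

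The difference that really doesn't cancel is that cells, collagen and polymer arrive together. The matrix could support surviving neurons, or the cells could release trophic factors. Over this short interval, I find rescue of injured host neurons more plausible than new neurons wiring to both hair cells and brainstem, and a count alone cannot distinguish them.

I would claim that adding the stem-cell-laden collagen/PEDOT:PSS gel to an electrode gave 15 dB lower thresholds and 40% more spiral ganglion neurons at day 14 in ouabain-injured, immunosuppressed guinea pigs, while the electrode alone gave no detectable benefit. That is a sound short-term result for the combined treatment. Crediting the cells specifically would need an electrode plus cell-free gel arm, and claiming neuronal replacement would need donor-cell tracing and evidence of connections.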